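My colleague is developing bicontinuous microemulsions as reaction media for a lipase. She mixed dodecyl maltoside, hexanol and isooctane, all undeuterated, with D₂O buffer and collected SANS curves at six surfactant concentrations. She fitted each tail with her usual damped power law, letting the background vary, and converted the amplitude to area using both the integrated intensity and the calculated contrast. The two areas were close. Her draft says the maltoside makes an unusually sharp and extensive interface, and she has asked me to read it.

Neither claim follows from these fits yet. Her model allows one blurred step between oil and water, but bulky hydrated maltose groups probably create a third scattering level. The additional high-q intensity reduces the fitted roughness t and increases the area S/V, which would produce just the picture she describes. Her two area estimates share the amplitude K, so their agreement cannot rule this out.

I recommend the following reanalysis.

1. Fit the peaks separately with the Teubner–Strey model for period d and correlation length ξ. These are the most reliable quantities, although multiple scattering can lower ξ in strong scatterers.
2. Determine the incoherent background independently, because a free background can conceal excess signal. Subtract it and make a provisional fit of I = Kq⁻⁴exp(−q²t²).
3. Make the deciding plot, q⁴exp(q²t²)I against q, which should be level beyond the peak. If a shoulder or climb persists as the background and t are varied within reason, the model fails. Shortening the window is no remedy.
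4. Integrate Q = ∫q²I dq identically for all samples. Then find S/V = πφ(1−φ)K/Q, where φ is the oil fraction of oil plus water.
5. Compute a = (d/2)(S/V)/[φ(1−φ)]. About 6–7 is expected for a bicontinuous structure, whereas 8 or more points to an inflated area.
6. Plot log d against log S/V, leaving pronounced shoulders out of the regression. The slope should be near −1.
7. Report d and ξ throughout. For curves with a plateau, call t and S/V apparent. For the others, drop t and either drop S/V or mark it as a probable overestimate. She may add 14φ(1−φ)/d as a model-dependent area.

The claim of sharpness should go in either case. The headgroup explanation is itself untested, and the bias is inferred without independently measured areas, so she would need contrast variation before attributing any feature to the film's structure.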